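An empty viral vector can narrow a mouse's T-cell receptor repertoire as much as the complete vaccine does, possibly because of particle proteins or production residues. If I compared only blood taken before and after injection, I'd credit the antigen with all of it.

I've also read that cultured mast cells bind even irrelevant antibodies. Omitting the lineage antibodies from a cytometry control conceals this, and the cells get misidentified. Both fields need a control that keeps the material and loses only its specific feature.

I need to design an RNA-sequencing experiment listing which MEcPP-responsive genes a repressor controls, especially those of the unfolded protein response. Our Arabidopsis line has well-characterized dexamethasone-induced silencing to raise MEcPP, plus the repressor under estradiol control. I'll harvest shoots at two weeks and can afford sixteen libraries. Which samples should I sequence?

I can't supply the repressor without another substance, whose effects would be entered under the repressor's name. Estradiol is my equivalent of the vector particle or the sticky antibody, and could fill my list with false targets.

It can lower BiP3 and spliced bZIP60 in MEcPP-accumulating plants that lack the estradiol construct, without reducing silencing or MEcPP. For other transcripts I'll have to measure it. So the parent given both inducers outranks any unstressed sample. I'll sequence parent and repressor line, all on dexamethasone, with estradiol or vehicle, four libraries each, and select genes by the genotype × estradiol interaction.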